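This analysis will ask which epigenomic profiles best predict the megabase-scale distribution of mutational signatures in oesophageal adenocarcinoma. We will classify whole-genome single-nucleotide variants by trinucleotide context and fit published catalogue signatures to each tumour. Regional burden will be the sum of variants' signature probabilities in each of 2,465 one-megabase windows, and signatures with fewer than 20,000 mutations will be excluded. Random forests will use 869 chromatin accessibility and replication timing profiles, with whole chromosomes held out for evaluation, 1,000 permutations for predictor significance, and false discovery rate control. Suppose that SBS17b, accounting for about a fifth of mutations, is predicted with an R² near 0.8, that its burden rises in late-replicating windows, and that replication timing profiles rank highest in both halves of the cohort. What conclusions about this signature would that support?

We will first consider whether sequence composition could produce this result. SBS17b consists mainly of T>G changes in contexts such as CTT, and late-replicating DNA tends to be AT-rich, so those windows could gain mutations simply by offering more targets. However, the frequency of these trinucleotides varies only modestly at the megabase scale, roughly by tens of percent, whereas mutation density in such tumours typically varies severalfold. Composition could steepen the gradient a little but is unlikely to account for it.

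The signature is also abundant and has a distinctive spectrum, so sparse counts and misassignment from other signatures should contribute little. Holding out whole chromosomes prevents neighbouring windows from inflating performance, and agreement between cohort halves argues against a ranking driven by a few tumours. Because the profiles are correlated, we will interpret the ranking by class of profile and give little weight to the order of individual tracks.

The result would therefore support the conclusion that SBS17b has a strongly structured and reproducible regional distribution, with about 80% of its between-window variance predictable on unseen chromosomes. This is a predictive association, which leaves open whether damage or repair creates the gradient. We would report that SBS17b accumulates preferentially in late-replicating DNA in oesophageal adenocarcinoma, and that replication timing is its best megabase-scale predictor among the profiles tested.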